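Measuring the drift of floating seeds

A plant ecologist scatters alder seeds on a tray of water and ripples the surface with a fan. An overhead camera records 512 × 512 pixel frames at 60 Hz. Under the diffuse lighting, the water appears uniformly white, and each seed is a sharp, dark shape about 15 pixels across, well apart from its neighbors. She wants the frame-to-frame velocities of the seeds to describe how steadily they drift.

Use Kanade-Lucas-Tomasi point tracking with the usual settings for solid objects: a 31 × 31 window, three pyramid levels and a forward-backward error limit of 0.25 pixels.

A much larger window, one level and a loose limit are needed when the ripples themselves supply the image texture, because similar, deforming crests invite false matches. In these frames, however, the water is blank, and each seed keeps a distinct outline. Enlarging the window would only risk mixing neighboring seeds. Track as usual, inspect the paths on the movie, and subtract successive positions to obtain velocities.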